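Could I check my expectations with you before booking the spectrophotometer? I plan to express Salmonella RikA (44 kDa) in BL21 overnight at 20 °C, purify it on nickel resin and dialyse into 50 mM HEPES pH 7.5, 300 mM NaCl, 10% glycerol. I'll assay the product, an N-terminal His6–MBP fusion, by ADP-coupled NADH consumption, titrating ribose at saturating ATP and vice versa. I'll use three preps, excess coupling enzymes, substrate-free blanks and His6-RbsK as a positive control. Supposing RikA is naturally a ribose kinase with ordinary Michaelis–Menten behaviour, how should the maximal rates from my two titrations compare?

My first expectation is that the two maximal rates should match. Whether you raise ribose at saturating ATP or ATP at saturating ribose, you end up with enzyme saturated with both substrates, turning over at kcat. That holds whether binding is ordered or random, although the two Km values can be quite different.

What gives me a moment's pause is the uncleaved His6–MBP, which is about as big as RikA itself. Could it prevent folding or cover the active site? To spoil your comparison, it would have to leave you with essentially no measurable activity. Size alone is little reason to expect that. MBP folds as a separate domain, generally helps its partner stay soluble, and is routinely left on enzymes for kinetics. Nothing you've described suggests that RikA needs a free N terminus.

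Suppose it did slow turnover somewhat, or left a fraction of the protein inactive. Both titrations use the same fusion, so both plateaus would fall by the same factor. That would affect the absolute kcat while leaving their ratio at one.

The readout is also the same in both directions. Each phosphorylation gives one ADP and consumes one NADH, and excess coupling enzymes keep RikA rate-limiting. Your blanks account for background consumption, and RbsK confirms that the assay detects a ribose kinase. In practice, a fixed substrate at ten times its Km gives about 91% of the true maximum, and twenty times gives about 95%, so a gap of a few percent between fits would be unremarkable.

So go ahead and book it, and use the fusion as it is. Comparing within each prep at the same enzyme concentration, you should see two hyperbolic curves with the same Vmax within experimental error.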